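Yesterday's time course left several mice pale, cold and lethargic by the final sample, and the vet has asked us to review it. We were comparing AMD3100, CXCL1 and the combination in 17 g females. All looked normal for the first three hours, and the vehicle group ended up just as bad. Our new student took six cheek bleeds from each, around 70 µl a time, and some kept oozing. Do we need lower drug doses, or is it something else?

This is almost certainly blood loss, and lowering the drug doses won't fix it, since the vehicle group was equally affected. A 17 g mouse has about 1.2 ml of blood. Six 70 µl samples remove 420 µl, roughly 35%, before counting the oozing. That is enough to cause haemorrhagic shock, and mice can compensate for the early losses, which explains why they looked normal at first.

Have the vet reassess all the mice today, including those that seem well. They need gentle warmth, accessible wet food, a check for rebleeding and warmed fluids as directed, with euthanasia for any that aren't recovering. Don't bleed them again until cleared, which will probably take at least three to four weeks.

For the repeat, keep total loss within about 10% of blood volume, or 120 µl per mouse, unless your protocol sets a lower limit. I'd take six 10 to 15 µl samples from a tail nick or the saphenous vein into measured EDTA capillaries, leaving a margin for oozing. That is enough for neutrophil counts by flow using counting beads and a lyse, no-wash method. If you need more for colony assays or plasma, use separate cohorts with one survival bleed and a terminal collection each.

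Cheek bleeds are hard to limit to small volumes, so I'd drop them here. Have the student practise the new method under supervision, apply pressure for 30 to 60 seconds and recheck each mouse a few minutes later. Keep a running volume total on the sampling sheet, and stop for pallor, coldness, lethargy or persistent bleeding.

In the review, explain that the schedule removed too much blood even with perfect technique, so the plan needs correcting as well as the training, and check it against your approved protocol. Treat the later time points as unreliable too, because haemorrhage and stress shift neutrophil counts on their own.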